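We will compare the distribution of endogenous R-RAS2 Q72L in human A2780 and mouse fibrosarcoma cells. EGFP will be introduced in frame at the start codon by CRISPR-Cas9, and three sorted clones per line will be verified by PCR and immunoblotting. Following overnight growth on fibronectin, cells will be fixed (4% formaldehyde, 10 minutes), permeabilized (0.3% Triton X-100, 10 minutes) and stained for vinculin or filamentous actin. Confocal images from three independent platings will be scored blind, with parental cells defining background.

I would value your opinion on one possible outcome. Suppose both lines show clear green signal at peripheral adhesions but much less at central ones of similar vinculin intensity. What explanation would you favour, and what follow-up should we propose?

Endogenous expression avoids overloading binding sites, and agreement across clones and two species would argue against a clonal peculiarity. Similar vinculin intensity also makes it unlikely that the central sites simply contain less adhesion material.

EGFP is slightly larger than R-RAS2, so could it disable the protein? RAS-family membrane targeting depends on the lipid-modified carboxyl terminus, which this design leaves free, and the amino terminus lies away from the effector-binding switch regions. This is the conventional, generally well-tolerated position for a tag, and it gives little reason to doubt the pattern.

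Adhesions do differ with position. Peripheral ones tend to be younger and engaged in protrusion and traction, whereas central ones on fibronectin are often older and becoming tensin-rich.

I would therefore favour selective recruitment of R-RAS2 Q72L according to adhesion age or signalling state. Propose live TIRF imaging with red-tagged paxillin to follow individual adhesions, alongside staining for phospho-FAK (Y397) and tensin. This explanation predicts that R-RAS2 will arrive during assembly, track phospho-FAK and decline as tensin accumulates.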